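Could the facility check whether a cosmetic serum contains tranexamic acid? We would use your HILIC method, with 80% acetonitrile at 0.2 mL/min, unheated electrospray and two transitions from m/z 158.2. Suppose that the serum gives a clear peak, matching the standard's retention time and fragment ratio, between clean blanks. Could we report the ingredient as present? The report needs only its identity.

Your method follows one product of a step that can make several, and side products drain the one being watched. They can also impersonate it, as when a kinase meant to phosphorylate a peptide probably modifies its linker too, and crystallographers mistake one for the other.

In our source, much of this drug may become its acetonitrile adduct at m/z 199.3, especially with high nebulizing gas or fast flow. That can erase the signal at 158.2, so it matters when a conclusion rests on a faint or missing peak.

Yours would rest on a clear one. Losing ions to a heavier form cannot create a peak with the right precursor, retention and fragments. We'll run the usual transitions at the usual settings, and with that result you can report tranexamic acid as present.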